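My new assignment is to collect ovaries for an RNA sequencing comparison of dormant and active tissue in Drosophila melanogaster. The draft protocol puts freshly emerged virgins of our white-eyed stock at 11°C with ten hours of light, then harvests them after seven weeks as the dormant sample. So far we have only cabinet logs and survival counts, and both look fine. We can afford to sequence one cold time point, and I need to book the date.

Ovarian arrest in these flies is deepest for only a short period. Roughly half can have yolk after one to two weeks of cold, few near three weeks, and about half again by six to nine weeks without rewarming. A seven-week pool could therefore contain plenty of developing ovaries, whose RNA we would label dormant. I should choose the date by microscopy first.

1. I'll transfer virgins within hours of eclosion and sample at 0, 1, 2, 3, 4, 6 and 9 weeks. Four independent vials of ten per date means 280 females, plus controls and spares.

2. I'll call a female positive if any chamber has reached stage 8, and record her most advanced stage and any degeneration. Early yolk is probably resorbed, though I can't prove that by dissecting different females each week.

3. For each proportion p among n females, I'll calculate the standard error as sqrt(p(1−p)/n). With forty near 50%, the 95% margin is about 15 points, before differences between vials.

4. I'll check my scoring on newly eclosed females, which should have no yolk, and on females kept a week at 25°C, which should all have it. I'll also rewarm a group after three weeks and look for some mature eggs within a week. Recovery after six weeks of cold can be incomplete, which is another drawback of a late harvest.

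5. I'll harvest a fresh cohort at our stock's minimum and score its siblings that day.

I'll pencil in three weeks, but the evidence for that timing is narrow and backgrounds differ. Some white-eyed stocks still have yolk in over a third of females then. If ours does, I must report that alongside the expression data. I also won't attribute any expression change to cold or day length separately, since we apply them together.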